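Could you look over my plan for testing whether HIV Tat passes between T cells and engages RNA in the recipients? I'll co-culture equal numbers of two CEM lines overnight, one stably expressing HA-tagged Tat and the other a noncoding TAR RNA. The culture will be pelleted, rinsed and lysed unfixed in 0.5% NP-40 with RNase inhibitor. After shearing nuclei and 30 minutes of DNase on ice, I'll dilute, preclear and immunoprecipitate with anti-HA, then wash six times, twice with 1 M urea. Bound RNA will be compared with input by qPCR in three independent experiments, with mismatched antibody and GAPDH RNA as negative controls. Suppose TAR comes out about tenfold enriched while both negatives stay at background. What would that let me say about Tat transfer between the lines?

The design rests on Tat and TAR starting in different cells, so that a complex between them implies transfer. That inference holds only if they have no other opportunity to meet, and lysing the unfixed co-culture provides one.

Detergent and nuclear shearing release Tat from one line and TAR from the other into the same solution. Tat binds TAR rapidly and with roughly nanomolar affinity, and its partner cyclin T1, which strengthens the interaction, is also present. Ice does not prevent binding, and the DNase step, preclearing and immunoprecipitation allow ample time. Dilution comes after the first encounter, while urea washes select for stable complexes regardless of when they formed.

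This effect could easily account for the whole result. Against a low background, tenfold enrichment may require capture of only a small fraction of the TAR. Moreover, the lysate exposes TAR to the donors' entire extractable pool of Tat, whereas overnight transfer would probably deliver only a small share to recipient cells. Neither negative control addresses this. The mismatched antibody measures nonspecific recovery, and GAPDH tests RNA selectivity, so both would remain at background if specific binding occurred in the tube.

The result would therefore show that HA-Tat associates selectively with TAR under these conditions, but it would not establish transfer. Binding after lysis is the likeliest source, and similar enrichment is expected even if no Tat moved between cells. The decisive control is to grow the lines separately, combine them at lysis in the same numbers and process them identically. A better experiment would crosslink intact cells and purify under denaturing conditions, requiring the co-culture signal to exceed that of separately crosslinked, mixed cells. A Tat-responsive LTR reporter in the recipients would provide independent evidence, with a transwell arrangement excluding cell fusion.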